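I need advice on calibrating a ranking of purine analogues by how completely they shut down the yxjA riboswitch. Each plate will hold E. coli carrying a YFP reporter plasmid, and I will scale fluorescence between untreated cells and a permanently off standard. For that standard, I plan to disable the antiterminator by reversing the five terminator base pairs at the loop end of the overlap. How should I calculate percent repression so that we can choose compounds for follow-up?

Use 100 × (untreated − treated)/(untreated − off standard), with density-normalized fluorescence, but change the standard first. Four or more loop-end swaps leave this reporter stuck on, even though the stem remains complementary. Your denominator could approach zero or turn negative, making the percentages meaningless.

Build candidates with one, two and three cumulative swaps from each end of the overlap. Compare them with the parent, with and without guanine, and pick the smallest change that stays dim in both.

Is that certain to work? Two swaps from either end do lock off the yxjA plasmid reporter in E. coli, so expect success here. There is no guarantee for another terminator or host, and this series has not been shown to beat other designs.

Before letting a bright candidate shake your antiterminator model, remove the aptamer and upstream antiterminator strand from both candidate and parent. Include blank and no-terminator controls. If the trimmed parent is dim, excess candidate signal beyond replicate scatter means a leaky terminator.

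Rank the analogues once you have confirmed a dim standard on your own plates.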